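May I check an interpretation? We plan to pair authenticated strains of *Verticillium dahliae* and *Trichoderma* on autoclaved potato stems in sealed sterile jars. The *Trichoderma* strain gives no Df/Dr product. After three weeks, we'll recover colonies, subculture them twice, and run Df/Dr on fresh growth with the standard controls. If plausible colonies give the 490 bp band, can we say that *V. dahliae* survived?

People often object that PCR detects dead cells, but you'll be testing new growth after two transfers.

You are also letting one band identify an organism, which goes wrong when something unanticipated in the sample produces it too. Among field isolates from potato, *Gibellulopsis nigrescens* can match both the appearance and the Df/Dr band of *V. dahliae*, so those need ITS sequencing against trusted references.

That mistake requires a second fungus capable of giving the band. Your stems are autoclaved and your jars sealed, leaving just two known strains, of which only one amplifies. There is no other candidate.

So yes, provided the controls behave, a positive colony shows that *V. dahliae* survived in that jar. Score by morphology and Df/Dr as you intended.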